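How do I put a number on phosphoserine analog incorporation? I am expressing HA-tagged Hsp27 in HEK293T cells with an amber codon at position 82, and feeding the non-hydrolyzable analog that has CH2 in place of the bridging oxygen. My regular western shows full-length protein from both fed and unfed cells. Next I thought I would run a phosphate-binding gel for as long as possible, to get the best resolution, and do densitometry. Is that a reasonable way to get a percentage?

Phos-tag will do the job, but a very long run is likely to work against you. It is tempting to think that the phosphonate, with its higher second pKa, binds weakly and has to be teased out from between the serine and phosphoserine forms. In fact it can sit far above both, and be obvious before those two have parted at all. Keep going and it gets fuzzy, so your percentage comes out too low.

Start by producing Hsp27 in E. coli with serine, phosphoserine or analog at position 82. Put these next to your fed and unfed samples. There is little evidence on how general the large shift is, and its mechanism is unknown, so trust these lanes for the spacing. Also load wild-type Hsp27 from your HEK293T cells, as its native phosphorylation can produce extra bands.

Try an 8% Phos-tag gel at 25 mA for roughly 100–120 minutes. **You want the shortest run that gives a tight analog band clear of the rest.** If you see a smear, take time off before changing anything else. Serine and phosphoserine will probably overlap, which is fine. Should you need that split too, give it a separate, longer gel.

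Blot all of the resolving gel rather than a strip at the expected size. Your band is the high one that is level with the analog standard and appears only in fed cells. Divide its intensity by upper plus lower, and multiply by 100, after checking that native phosphoforms do not confuse the assignment. Try several analog doses, and do not expect the lower band to vanish.

To finish, verify that the bands merge without Phos-tag, and request MS/MS with analog, phosphoserine, serine and glutamine in the search. Dephosphorylation yields serine, while near-cognate readthrough can insert glutamine. Such products are why full-length protein on your western does not establish incorporation.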